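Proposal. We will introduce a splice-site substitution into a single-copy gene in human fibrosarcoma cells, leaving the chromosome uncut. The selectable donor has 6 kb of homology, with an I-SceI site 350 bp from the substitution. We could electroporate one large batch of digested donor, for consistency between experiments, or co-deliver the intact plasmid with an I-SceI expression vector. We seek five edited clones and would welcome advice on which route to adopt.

Review. These options differ in whether the DNA has free ends while it is being delivered. A preparation can be uniform in the tube and still fare badly on its way to the target, and broken DNA is probably more exposed to degradation than a closed circle. That explanation is unproven, but the practical risk here is clear. The digested batch would give consistently low yields, and an empty screen might be misread as evidence that the splice change is lethal.

Adopt co-delivery. In this system it produces between two and a half and three times as many resistant colonies per viable cell, and yields targeted clones where pre-cut donor may yield none. Some of the advantage may come from the additional DNA, so retain the full mixture: 10 micrograms of circular donor and about 13 micrograms of nuclear-localized I-SceI vector in 0.8 mL.

Please also relocate the site. At 350 bp, most targeted clones are likely to lack your substitution. The sparse evidence favours about 1 kb, with homology on both sides of the cut. Budget for 100 resistant colonies per 100,000 viable cells, then allow for targeting near one in a thousand and retention near two thirds. Five edited clones will need roughly 75 such dishes.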